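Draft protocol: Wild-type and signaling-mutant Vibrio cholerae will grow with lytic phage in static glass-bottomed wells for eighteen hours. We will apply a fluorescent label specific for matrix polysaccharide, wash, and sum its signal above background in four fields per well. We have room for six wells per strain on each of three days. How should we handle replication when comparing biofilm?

Comments: Summing everything above background in lysing cultures recalls a problem that replication cannot cure. Where outline alone identifies objects, mimics enter every replicate. In brightfield, matrix-free aggregates can inflate mutant biofilm in just this way.

Here, however, the signal comes from the polysaccharide itself. A clump earns nothing merely for being large or dark, so ordinary thresholding suits the question and the replicates will estimate the intended difference.

1. Start independent cultures each day, and randomise well positions.
2. Keep exposure and threshold constant.
3. Average fields within wells, then wells within each day.
4. Compare strains using the three paired daily means.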